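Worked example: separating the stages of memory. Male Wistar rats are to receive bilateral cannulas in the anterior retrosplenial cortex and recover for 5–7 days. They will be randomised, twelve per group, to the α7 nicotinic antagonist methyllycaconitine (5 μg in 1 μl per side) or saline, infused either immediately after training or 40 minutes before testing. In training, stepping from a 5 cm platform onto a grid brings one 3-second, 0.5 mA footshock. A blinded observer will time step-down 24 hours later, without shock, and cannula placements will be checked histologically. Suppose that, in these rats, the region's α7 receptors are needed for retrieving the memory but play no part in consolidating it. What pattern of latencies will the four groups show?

Only the rats given methyllycaconitine before testing should step down quickly. Both saline groups and the post-training drug group should show long, similar latencies.

A rat that recalls the shock stays on the platform. Blockade just after training leaves consolidation intact, and the drug should have cleared by the test a day later, so retrieval is normal. Blockade 40 minutes before testing acts when the receptors are needed, so latencies fall towards their training values.

Could altered movement or anxiety change this pattern? Only the pre-test group is tested with drug present, and to hide its deficit the drug would have to make those rats markedly sluggish or fearful. That is unlikely with a local retrosplenial infusion and a task as easy as a 5 cm step. Restlessness or reduced anxiety would only shorten latencies further. Activity and anxiety tests would matter if we were inferring a retrieval role from short latencies, but here that role is given, and it predicts one low group and three high ones.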